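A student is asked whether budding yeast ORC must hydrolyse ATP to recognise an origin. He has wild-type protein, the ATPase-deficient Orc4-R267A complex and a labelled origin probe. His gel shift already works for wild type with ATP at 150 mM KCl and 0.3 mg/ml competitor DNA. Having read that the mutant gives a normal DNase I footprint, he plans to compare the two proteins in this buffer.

Question 1: Why could his comparison mislead him?

Answer: Normal footprinting under mild conditions does not guarantee normal binding in a stringent gel shift. In his buffer, expect ATP to improve wild-type binding about sevenfold and mutant binding not at all. He could mistake this additional defect for a hydrolysis requirement. Salt and competitor probably expose it, although their effects have not been separated from assay format.

Question 2: What should he compare instead?

Answer: He should give wild-type ORC either ATP or slowly hydrolysed ATPγS, checking turnover if incubations are long. Both support similar binding, so ATPγS provides origin-bound ORC with hydrolysis suppressed.

Question 3: How can he judge whether the mutant is usable?

Answer: He should run both proteins below saturation with ATP, ATPγS and apyrase-pretreated nucleotide-free buffer, alongside Walker A and disrupted-site controls. He then calculates shifted/(shifted + free) for the single-ORC band and divides the ATP value by the nucleotide-free value. A mutant ratio near one, where wild type responds to both nucleotides, disqualifies it as a clean hydrolysis control in that buffer.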